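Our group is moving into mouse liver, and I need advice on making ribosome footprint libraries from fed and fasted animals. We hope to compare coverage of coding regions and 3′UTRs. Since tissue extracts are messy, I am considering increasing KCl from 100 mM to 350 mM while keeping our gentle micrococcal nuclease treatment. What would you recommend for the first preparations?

Raising salt may add signal you hoped to remove. In human U2OS cells, gentle digestion at 350 mM gives a larger 3′UTR share than at 100 mM, up to roughly a fifth, and heavier digestion shrinks it. This is not established for liver, and results vary between groups. Divide one liver before lysis and compare gentle digestion at both concentrations with heavy digestion at 350 mM, in duplicate. Stay at 100 mM unless another condition lowers the share beyond duplicate scatter, and use one salt level and digest for every animal.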